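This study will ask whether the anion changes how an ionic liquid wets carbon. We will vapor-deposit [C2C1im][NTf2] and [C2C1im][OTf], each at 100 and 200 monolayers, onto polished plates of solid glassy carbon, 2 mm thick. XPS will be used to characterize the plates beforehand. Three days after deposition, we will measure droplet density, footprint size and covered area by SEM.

The usual approach is to characterize the surface before dosing and attribute all later droplet shapes to that surface. Its flaw appears when the carbon is a thin coating. Evaporated carbon on indium tin oxide can look complete by XPS and yet, judging from SEM images, open or detach after an imidazolium liquid is deposited. Some droplets may then sit on the support. Our plates are carbon throughout, with no coating to lose and no second material to uncover. The usual attribution therefore holds, and the analysis will proceed as follows.

1. We will polish and clean all plates in the same way and record XPS spectra, since roughness and contamination affect wetting.
2. We will assign three plates at random to each combination of liquid and dose. Substrate temperature and deposition rate will be held constant, with the dose monitored by quartz crystal microbalance.
3. We will store all plates alike and image them after the same three-day interval, because droplets can continue to merge.
4. We will image ten preselected fields per plate at fixed settings, keeping beam exposure brief and avoiding clamp marks.
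5. We will apply one segmentation rule to all images. Density will be droplet count divided by field area, and coverage will be total footprint area divided by field area. Droplets cut by the frame will be omitted from size distributions and counted only along the top and left borders.
6. We will average fields within each plate and treat plates as the independent replicates, reporting differences between liquids with confidence intervals.
7. We will compare the liquids separately at each dose, since the amount deposited itself changes droplet formation.

No coating-survival test or dosed oxide control is needed. We will retain both planned doses and report the differences as effects of the anion on the wetting of glassy carbon.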